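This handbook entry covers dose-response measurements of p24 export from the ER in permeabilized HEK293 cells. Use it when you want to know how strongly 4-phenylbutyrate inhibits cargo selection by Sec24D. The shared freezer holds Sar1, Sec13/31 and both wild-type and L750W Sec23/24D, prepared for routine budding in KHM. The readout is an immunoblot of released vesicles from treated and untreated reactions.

1. Prepare 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2. This substitution matters most, because KHM's acetate can occupy the B-site arginines that bind cargo and drug, potentially hiding inhibition.
2. Exchange all coat proteins into chloride, and wash and resuspend the permeabilized cells in it. Otherwise, both carry acetate into the reaction.
3. Per 100 µL, combine cells containing 25 µg protein, 2 µg Sar1, 2 µg Sec23/24D, 4 µg Sec13/31, 0.2 mM GTP, 1 mM ATP and an ATP-regenerating system.
4. Titrate drug around 10 mM, balancing sodium with NaCl so that controls gain no competing carboxylate.
5. Incubate for 10 minutes at 37°C to limit post-ER contamination. Include L750W for complete blockade, and check integrity with ribophorin I and a no-coat reaction.
6. Divide p24's treated/control ratio by the mean ratio for syntaxin 5, membrin, Erv46 and Rer1, provided they move together, because blockade also lowers vesicle yield.
7. On first use, compare acetate and chloride at equal ionic strength, with and without drug, since the size of the interference is not established.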